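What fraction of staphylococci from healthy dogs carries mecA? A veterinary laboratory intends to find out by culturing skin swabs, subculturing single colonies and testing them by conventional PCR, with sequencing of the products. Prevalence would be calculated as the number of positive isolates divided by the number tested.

Quantify mecA against single-copy tufA by duplicate qPCR on 100 ng of DNA, beside a verified carrier and clean negatives. Enterotoxin gene traces in coagulase-negative staphylococci can pass both subculturing and amplicon sequencing, and mecA might do likewise.

Product doubles each cycle, so starting copies scale as 2^(−Cq). Copies per genome therefore scale as 2^(Cq of tufA − Cq of mecA). Dividing by the carrier's value should give about one or more for carriers and far less for traces.

Check that your isolates actually divide this way, retesting intermediates from several colonies. Count only those at carrier level toward prevalence.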